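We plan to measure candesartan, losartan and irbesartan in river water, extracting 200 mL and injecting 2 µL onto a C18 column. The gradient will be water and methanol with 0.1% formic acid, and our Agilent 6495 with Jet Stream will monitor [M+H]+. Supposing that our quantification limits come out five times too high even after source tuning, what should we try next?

Look first at whatever was chosen by convention and left out of the tuning. In electrospray, that is often the mobile phase additive. Its effect can be slight for one class of compounds and very large for another, and knowing which ion you monitor won't tell you which additive is best. A carefully tuned method can therefore sit far below its potential.

Here, acid seems natural because you want protonated ions, yet it may be costing about 90% of the attainable signal. You could end up extracting liters of water to make good an avoidable loss.

Try 1 mM ammonium fluoride in place of the formic acid. On a Jet Stream source it can raise most sartans' [M+H]+ response about tenfold, although acidic herbicides and perfluorinated acids in negative mode move by only 20–40%. The reason is unknown and the evidence is narrow, so measure your own gain. Inject replicates of a 5 ng/mL standard with each additive, flushing thoroughly between them and widening the acquisition windows, since retention will shift. Divide each compound's mean fluoride area by its mean formic acid area. Then find the concentration at which the weaker transition has a signal-to-noise ratio of 10, to see whether you have gained the factor of five.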